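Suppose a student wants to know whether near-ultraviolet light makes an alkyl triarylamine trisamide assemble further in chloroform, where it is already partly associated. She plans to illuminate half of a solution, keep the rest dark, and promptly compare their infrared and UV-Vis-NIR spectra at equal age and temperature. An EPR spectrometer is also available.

**Would a weaker free N–H band prove assembly?**

No. Light also oxidises this compound, producing absorption near 3200 cm⁻¹, 1566 cm⁻¹ and 820 nm.

**Can she subtract the radical percentage?**

No. The band loss far exceeds the few percent of radicals detected, and that count does not measure oxidation's contribution.

**What should she report if those bands appear?**

She calculates 1 − A/A₀, where A is free N–H area and A₀ its fully dissociated, neutral equivalent at identical concentration and path length. She reports "at most" that much bonding, claiming assembly only with separate structural evidence.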